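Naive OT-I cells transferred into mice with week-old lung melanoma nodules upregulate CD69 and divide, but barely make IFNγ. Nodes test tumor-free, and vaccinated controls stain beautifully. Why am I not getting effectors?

Most likely your cells are seeing antigen without the signals needed to become effectors. Even small, established lung melanoma nodules can prime this incompletely, without invading the node or growing progressively. Dendritic cells carry tumor antigen to the node, and CD69 and division only show that recognition happened. Your vaccine supplies inflammation that the nodules probably don't, and those controls largely clear the cells and the stain. The pattern varies with model and antigen, and its cause is unsettled, so test it in yours.

I'd consider the causes in this order:

1. Priming is tolerogenic, with too little costimulation, IL-12 or type I interferon. Expect divided cells with low CD25 and granzyme B and retained TCF1. Try 50 µg each of agonist anti-CD40 and poly(I:C) intraperitoneally around transfer, without added antigen.
2. Tregs are restraining the dendritic cells, which can happen in lung-draining nodes and overlaps with the first cause. If adjuvant gives little rescue, test brief depletion in Foxp3-DTR hosts, with toxin-treated wild-type controls.
3. Antigen is limiting or the cells are competing for it, though small nodules alone are no reason to assume so. OT-I cells divide on less antigen than they need for full differentiation. Check your line's OVA expression, and if you transfer a million or more, try 100,000.
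4. You're sampling the wrong time or place. Effectors leave the node, so examine lung and spleen as well, on about days 3 and 6, using intravenous CD45 labeling to exclude circulating cells from the lung analysis.

The quickest discriminating experiment is tumor-bearing mice given OT-I cells alone, with adjuvant, or with adjuvant plus SIINFEKL. Rescue by adjuvant alone points to missing inflammatory signals, while a need for peptide points to antigen supply. Failure of both, beside good tumor-free vaccinated controls, suggests active suppression. Add hosts given tumor one day before transfer, and harvest them together with the rest. Expect good IFNγ there, but treat it only as a positive control, since dying injected cells probably act as an adjuvant. Restimulate for five hours with 1 µg/mL SIINFEKL and brefeldin, and compare IFNγ within matched divisions. Keep the mediastinal node separate, since pooling dilutes the response.

If you simply need effectors in the lung, activate the cells with peptide for two days, expand them in IL-2 for three more, and transfer those. If you study why tumor immunity fails, this phenotype is worth keeping.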